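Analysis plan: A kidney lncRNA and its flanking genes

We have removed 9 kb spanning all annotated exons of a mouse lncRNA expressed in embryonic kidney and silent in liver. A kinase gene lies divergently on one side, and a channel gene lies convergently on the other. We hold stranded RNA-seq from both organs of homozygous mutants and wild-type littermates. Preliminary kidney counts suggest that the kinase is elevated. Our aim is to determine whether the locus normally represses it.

A conclusion drawn from the count table could mistake a new, mutant-only RNA for derepression of the kinase. The deletion may have spared unannotated promoters while removing their termination signals. An antisense RNA could then run into the kinase and inflate its counts, and a sense RNA could run against the channel gene and lower them. Empty deleted exons exclude neither possibility.

Our primary analysis will therefore be a plot of uniquely mapped kidney coverage, separated by strand and genotype, spanning both flanking genes. We will scale it to show faint intergenic signal.

From wild-type tracks, we will mark where transcripts really begin and end, searching upstream of the annotation and using CpG islands as promoter clues. Any transcript that retains its start but loses its end will be followed beyond the deletion in mutants, to see whether it fades to background before the neighbor.

We will count reads by strand in two windows shared by the alleles: surviving promoter to first breakpoint, and second breakpoint to neighbor. We will test these counts between genotypes and calculate abundance as reads / (window kilobases × millions of mapped reads). Comparing this with the kinase's gain in the same units will indicate whether an extension could account for it.

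We will assemble mutant reads de novo, seek transcripts that cross the junction and join a neighbor, and verify them with long reads. We will not assume that they yield protein.

Liver will serve as a control, since readthrough should follow promoter activity. Changes there would suggest DNA effects, dissection, staging, or linked background.

How common or large this artifact is has not been established. If we detect it, we will report an allele effect, leave normal function unresolved, and propose restoring a terminator to test causation. If adequate coverage shows none, we will turn to separating the roles of the RNA, its transcription, and the DNA.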